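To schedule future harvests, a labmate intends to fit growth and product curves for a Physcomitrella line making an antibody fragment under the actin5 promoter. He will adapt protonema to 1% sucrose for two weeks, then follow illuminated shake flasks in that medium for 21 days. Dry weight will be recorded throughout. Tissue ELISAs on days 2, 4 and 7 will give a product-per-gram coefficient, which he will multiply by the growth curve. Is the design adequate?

No, because the model could predict its best harvest when there is nothing left to measure. At least one actin5 line, once adapted to sucrose, matches sugar-free cultures a week into an illuminated run and then reads zero by two to three weeks. All his ELISAs fall before that drop. If his line behaves similarly, even an excellent early fit will extrapolate badly.

He should raise both inoculum and experimental cultures in sugar-free Knop ME. He should also measure product across the entire period, adding days 10, 14, 17 and 21, with three flasks per date. For each flask, total product equals product per gram multiplied by grams of tissue. Fitting those totals directly avoids assuming that product tracks growth.

Since the aim is a good harvest, a parallel series with 10 µM NAA is worthwhile. This auxin can lift product per gram about fivefold in week-old actin5 flask cultures, and it needs its own curves.

The recommendation is to replace the sucrose series with these two sugar-free series and schedule harvests at the measured maximum.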